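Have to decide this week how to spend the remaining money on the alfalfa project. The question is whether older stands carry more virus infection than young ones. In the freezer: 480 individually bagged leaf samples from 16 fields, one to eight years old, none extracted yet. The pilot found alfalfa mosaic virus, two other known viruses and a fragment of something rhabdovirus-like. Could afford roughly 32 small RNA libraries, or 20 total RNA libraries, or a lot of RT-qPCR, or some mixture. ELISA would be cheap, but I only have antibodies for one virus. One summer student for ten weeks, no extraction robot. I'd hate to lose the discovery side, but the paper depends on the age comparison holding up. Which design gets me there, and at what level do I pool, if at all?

I'd put about three quarters of the money into testing individual plants by RT-qPCR, and the rest into four or five pooled, rRNA-depleted total RNA libraries. The paper needs prevalence per field, which pooled read counts can't give you. Total RNA is also probably safer for discovery here, because small RNA yield depends on the plant's silencing response, and a deep library can look negative even when most of the pool is infected. Whether silencing weakens in long-standing infections is uncertain, but if it does, small RNA would make your old stands look cleaner than they are.

Keep all 16 fields, since they are your real replicates, and don't pool for prevalence. At 50% infection, 97% of five-plant pools are positive, so young and old stands could look identical. Pools of five only pay for a virus below roughly 10%, with positive pools retested individually.

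One student can extract 480 samples in four to five weeks at 24 a day. Mix ages within batches, include a blank in each and keep spare tissue frozen. Make random-primed cDNA and run two duplex assays for the four viruses, plus a host control. Test every field for each virus, even where the libraries show none. Cost this first, and if it is too much, drop to 20 randomly chosen plants per field, spending the first week on assay validation either way.

For discovery, combine equal RNA aliquots into pools by age class and aim for 40 to 50 million read pairs each. Extract ten plants per field first and submit those early, so you can check primers against local variants and extend the rhabdovirus fragment. Confirm that fragment is absent from plant DNA before screening for it, as such sequences can be integrated.

ELISA is worth using for its one virus if it frees up money and agrees with RT-qPCR on about 40 plants spanning the ages. If extraction stalls, ELISA on all 480 still gives you a solid single-virus paper.

Analyse each virus with a binomial mixed model, with age as a continuous predictor and field as a random effect. Check now whether age tracks cultivar, farm or sampling date, because extra plants won't fix that.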